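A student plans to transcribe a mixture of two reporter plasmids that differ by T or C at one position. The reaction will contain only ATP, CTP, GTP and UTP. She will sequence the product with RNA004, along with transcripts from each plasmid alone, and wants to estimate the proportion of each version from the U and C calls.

When does counting C calls mislead?

It misleads when used to rule out pseudouridine, since some fully modified sites show little mismatch on RNA004. Results vary among labs, so anyone mapping pseudouridine should check mismatch and Dorado calls at known sites.

Does that concern apply to her transcripts?

It does not. They are made from four unmodified nucleotides, so C calls reflect the template and ordinary error.

What should she calculate?

She should take C/(C + U) in the mixture and scale it between the values for the two pure transcripts.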